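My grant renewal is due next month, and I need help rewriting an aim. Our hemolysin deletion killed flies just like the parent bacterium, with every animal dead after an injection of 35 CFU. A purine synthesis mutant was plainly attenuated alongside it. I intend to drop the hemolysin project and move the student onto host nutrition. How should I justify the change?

Run one more comparison before dropping it. Even 35 cells can saturate a survival assay, and catching a severe purine defect does not show that you could catch a mild one. Cut the parent's dose in threefold steps until about 90–95% of flies die. Compare both strains there and threefold higher, with inocula matched by plating, about four days of follow-up and log-rank tests. The evidence for this is limited, but attenuation may emerge only at the lower dose. Until you have checked, the renewal should say only that you detected no difference at 35 CFU.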